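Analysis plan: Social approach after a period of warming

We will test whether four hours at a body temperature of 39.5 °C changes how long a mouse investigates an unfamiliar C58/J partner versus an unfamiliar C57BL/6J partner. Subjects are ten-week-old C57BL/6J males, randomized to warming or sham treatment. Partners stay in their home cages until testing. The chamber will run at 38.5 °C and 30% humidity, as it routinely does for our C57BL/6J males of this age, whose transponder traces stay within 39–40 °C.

A chamber setting needs recalibrating when a different strain is heated. C58/J, for example, require air about 5 °C cooler than C57BL/6J and would overheat at 38.5 °C. Here they serve only as partners and never enter the chamber. The heated animals match our established conditions in strain, sex, age, equipment and humidity, so we will use 38.5 °C without a new pilot.

Routine care will apply. Temperatures will be logged every five minutes until stable and at least every twenty minutes subsequently. Heating will be reduced near 40 °C, and subjects that reach 40.5 °C or become distressed will be withdrawn and cooled. Both arms will receive the usual saline injections. Testing will follow stepped cooling, once temperature has normalized and the transient grooming has subsided.

The primary outcome is each subject's time with the C58/J partner minus its time with the C57BL/6J partner. We will compare this between arms in a linear model with test day as a block, and report the effect, its 95% confidence interval, individual temperature traces and all withdrawals.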